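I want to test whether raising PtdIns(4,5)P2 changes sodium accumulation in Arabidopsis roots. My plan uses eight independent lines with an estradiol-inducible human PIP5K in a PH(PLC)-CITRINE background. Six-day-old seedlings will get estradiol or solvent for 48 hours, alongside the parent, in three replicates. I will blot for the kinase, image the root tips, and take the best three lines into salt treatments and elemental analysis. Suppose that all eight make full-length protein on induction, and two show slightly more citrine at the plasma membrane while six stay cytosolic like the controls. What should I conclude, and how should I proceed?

You can conclude that induction produces the kinase, but you cannot yet say which lines have more PtdIns(4,5)P2. Full-length protein in all eight argues against silencing or truncation, although it does not establish activity in the cells you imaged. Saturation of the reporter at the membrane is also unlikely, because your controls are cytosolic.

The tempting reading is that two lines work and six do not. However, a single PH(PLC) domain is a fairly insensitive reporter at the low lipid levels in plant membranes, so a real increase could leave it mostly cytosolic. It also binds soluble Ins(1,4,5)P3. If plant phospholipase C breaks down the extra lipid, that product could hold the probe in the cytosol even while the kinase is very active. Alternatively, the human enzyme may reach its substrate poorly, or the roots may have compensated over 48 hours, leaving little net increase. I cannot tell these apart from your images, and two slight shifts among eight lines could reflect variation in imaging or reporter expression.

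Choosing the best three by fluorescence therefore risks selecting on noise, with the third line having no evidence of an increase at all. Unchanged sodium would then be uninterpretable, while altered sodium could not be attributed to the lipid. More confocal replicates would retain the same ambiguity, and crossing in another reporter would cost generations.

Hold the salt experiment and measure PtdIns(4,5)P2 directly in roots of all eight lines and the parent, with estradiol or solvent for the same 48 hours. Use acidic lipid extraction and a mass assay, normalised to total phospholipid, and include briefly salt-shocked parent roots to show that the assay detects a rise. Take forward up to three lines with a reproducible induced increase, whatever their citrine pattern. If none has one while the positive control responds, this system has not delivered the manipulation your sodium question requires.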